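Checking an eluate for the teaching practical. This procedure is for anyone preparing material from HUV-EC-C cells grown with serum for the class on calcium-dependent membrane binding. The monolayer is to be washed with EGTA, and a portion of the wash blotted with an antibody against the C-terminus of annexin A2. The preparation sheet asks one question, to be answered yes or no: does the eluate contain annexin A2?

1. Grow the cells without protease inhibitors. Two protease activities shorten surface annexin A2, which matters when you need full-length protein, but this check asks only whether it is present.
2. Elute for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution, which releases protein held by calcium.
3. Blot beside cell lysate, which serves as the positive control.
4. Expect bands at 36 and 33 kDa. The C-terminal antibody recognizes both forms, so clipping cannot change the answer. If either is present, record yes.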